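Warm some iron oxide nanoparticles in citric acid, and the acid starts eating them. The dissolved iron stays in the bottle and registers in your iron assay, but hardly heats in an alternating magnetic field. Call it all particles, and you overestimate how much working material you have.

Now picture a cell carrying a fluorescent voltage sensor. Under blue light you see a neat rim. Under violet, internal spots appear, probably acidic compartments. Measure the whole cell and you treat their glow as membrane signal. Twice, then, we have mistaken a sum for one of its terms.

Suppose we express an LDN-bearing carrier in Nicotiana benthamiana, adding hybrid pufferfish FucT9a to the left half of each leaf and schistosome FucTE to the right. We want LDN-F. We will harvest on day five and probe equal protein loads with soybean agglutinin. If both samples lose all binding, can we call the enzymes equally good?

Ask what goes into our sum. Some binding is lost because fucosylation masks GalNAc, and some because GalNAc isn't there. That second term is our dissolved iron, our glowing spots, and it makes an enzyme look better than it is. Which enzyme? You have to know the products. FucT9a gives limited LDN-F and substantial fucosylated terminal GlcNAc. FucTE, like FucTD, gives mostly LDN-F.

So blot both with anti-LDN-F, including a control without added fucosyltransferase, and expect FucT9a to stain faintly. For proportions, release the glycans, digest off unfucosylated antennae, and use mass spectra to count LDN-F separately from the side product, 203 daltons lighter.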